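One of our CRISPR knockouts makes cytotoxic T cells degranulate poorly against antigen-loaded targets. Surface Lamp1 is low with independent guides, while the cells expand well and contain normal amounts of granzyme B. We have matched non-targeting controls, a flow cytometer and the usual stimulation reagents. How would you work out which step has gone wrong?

The most useful thing you can do is separate secretion that needs a target from secretion that does not. Simply adding PMA and ionophore to the coculture can mislead you. They bypass TCR signalling and induce CD69, yet a cell whose integrins cannot grip will remain unrescued, even if its centrosome polarises.

First, run four conditions for 90 minutes: medium, drugs, loaded targets, and targets with drugs. Try 10 ng/mL PMA plus 1 µM A23187 and a range of antigen doses. Add parallel wells with 10 µg/mL blocking anti-LFA-1 or its isotype control, and stain for Lamp1 and CD69. Findings vary among labs and come mostly from mouse cultures, so use your control cells to see whether the integrin requirement holds for you.

Second, calculate target-dependent Lamp1 = Lamp1 with both stimuli − Lamp1 with drugs alone. Suspect contact if only this term shrinks. Suspect secretion if the drugs-only response shrinks, as long as controls clearly exceed background.

Third, count conjugates, since imaging established pairs conceals failures. Label the two populations differently, combine them 1:1, centrifuge at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Express double-positive events as a fraction of all T cell events.

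Fourth, stimulate with peptide-MHC beads with or without ICAM-1 on the same bead, as separate beads give no enhancement. Lost enhancement points to the LFA-1 pathway.

Fifth, follow any integrin lead with both an ICAM-1 adhesion assay and DNA tension probes, because binding can persist without pulling. An independent role for force remains less firmly established.

Check target ICAM-1 expression before interpreting ineffective blockade, as other integrins may be responsible. Move to transport, docking and fusion when contact checks out. Until then, describe an unrescued result as impaired target-induced degranulation, with adhesion, delivery and fusion all open.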